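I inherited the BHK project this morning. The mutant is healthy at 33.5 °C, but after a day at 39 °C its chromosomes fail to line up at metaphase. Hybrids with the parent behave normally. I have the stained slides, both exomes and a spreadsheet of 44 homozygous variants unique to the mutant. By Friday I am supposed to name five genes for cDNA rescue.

My instinct is to hunt for a fragile essential protein. But what if the protein is absent altogether, and only hot cells need it? Then I must keep stops, frameshifts and splice-site changes, and being dispensable at 37 °C cannot count against a gene. The slides give me a safer way to trim. I will rank all 44 by relevance to kinetochores, spindles and related machinery, then choose five covering both conserved substitutions in essential genes and disabling changes in any gene. Rescue at 39 °C will decide between them.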